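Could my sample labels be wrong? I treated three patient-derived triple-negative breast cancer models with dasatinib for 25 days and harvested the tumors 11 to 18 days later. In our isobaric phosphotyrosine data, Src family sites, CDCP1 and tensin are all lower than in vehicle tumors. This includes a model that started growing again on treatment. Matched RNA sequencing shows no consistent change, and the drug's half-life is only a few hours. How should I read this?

Best answer: This pattern can arise when tumors are exposed to dasatinib for weeks. Their phosphorylation can remain low one to three weeks afterward, which plasma kinetics would never predict. Neither regrowth nor an unremarkable transcriptome contradicts it, so nothing here suggests swapped labels.

To firm it up, normalize to channel medians from the immunoprecipitation supernatant, as phosphopeptide medians can absorb a broad drop. Calculate log2(treated intensity / mean vehicle intensity) within each model, test across models with Benjamini–Hochberg correction, and verify that each moves the same way. Run kinase enrichment on the reduced phosphoproteins. Then inspect DDR1 and the ephrin receptors, since a fall in these additional targets strengthens the link to dasatinib. Also check tumor size, protein abundance and immune content.

Report persistent suppression, without claiming that growth depends on Src. The phenomenon has little published support and no established mechanism. You would need drug concentrations in the tumors and a series of harvest times to distinguish ongoing inhibition from a durable change in the tissue.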